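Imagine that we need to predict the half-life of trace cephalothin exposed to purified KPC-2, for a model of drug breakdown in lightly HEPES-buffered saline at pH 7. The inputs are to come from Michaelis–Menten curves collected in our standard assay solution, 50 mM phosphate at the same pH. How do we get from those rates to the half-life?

Well below Km, v = (kcat/Km)[E][S], so the half-life is ln(2) × Km/(kcat[E]). A competitor multiplies Km by (1 + [I]/Ki), lengthening the half-life equally. Phosphate is such a competitor for KPC-2, with an apparent Ki near 7 mM, too rough for back-calculation. Your inputs would overpredict the half-life roughly fivefold.

Measure instead in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. HEPES also raises Km, so check 10 to 100 mM at matched pH and ionic strength. Use the constants from the mixture matching your model.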